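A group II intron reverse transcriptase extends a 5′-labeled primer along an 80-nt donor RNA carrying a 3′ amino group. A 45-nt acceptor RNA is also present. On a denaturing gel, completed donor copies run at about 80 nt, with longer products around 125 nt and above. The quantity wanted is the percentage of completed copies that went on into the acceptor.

Each cDNA carries one label, so a region's intensity I counts molecules. However, jumps into or onto another blocked donor, and apparently direct starts by free primer, also yield long products. Even 125-nt molecules may therefore lack acceptor.

Sequence each longer region without selecting for acceptor. Among all its reads, let c be the fraction beginning with a properly primed, complete donor copy, and a the fraction that also continue into acceptor. The region contributes I × c completions and I × a switches. Adding the completed, unswitched signal U gives this still unvalidated estimate:

Percent switched = 100 × Σ(I × a) / [U + Σ(I × c)].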